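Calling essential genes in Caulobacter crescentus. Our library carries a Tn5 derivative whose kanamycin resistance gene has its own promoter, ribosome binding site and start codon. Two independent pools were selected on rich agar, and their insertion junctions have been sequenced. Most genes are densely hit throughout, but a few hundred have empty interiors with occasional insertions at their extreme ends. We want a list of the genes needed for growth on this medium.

An insertion appears in selected data only if the cell both tolerates the disruption and makes enough working resistance protein. When that protein must be made as a fusion to a host protein, even in-frame insertions can fail, leaving dispensable genes with hits mainly at their ends. Labs report mixed results on this, so fusion users should check positional recovery against their unselected library.

Our cassette supplies all its own expression signals. Resistance needs no fusion, and the usual essentiality analysis applies.

1. Map the junctions and count unique sites in both orientations and all frames, because any of them can confer resistance.
2. Mask repeated sequence, since positions that cannot be mapped uniquely will look empty whatever their function.
3. Exclude roughly the first and last 10% of each gene. Terminal insertions can leave a functional product, so they say little about whether the gene is needed.
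4. Divide the remaining sites by the remaining mappable length. This lets you compare genes of different sizes.
5. Multiply that length by the local insertion density to get the expected count. Mark genes with only a few expected sites as unresolved, because they can be empty by chance.
6. Call a gene a candidate essential if it falls far below expectation in both pools. Agreement guards against sampling gaps.
7. Inspect each candidate and its operon. A partly empty gene may contain one essential domain, and an insertion can also affect a required gene downstream.
8. Confirm important calls by depletion, or by deletion with a complementing copy, since very slow growers can also vanish from a pool.

Report the genes that pass as likely to be required on rich agar.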